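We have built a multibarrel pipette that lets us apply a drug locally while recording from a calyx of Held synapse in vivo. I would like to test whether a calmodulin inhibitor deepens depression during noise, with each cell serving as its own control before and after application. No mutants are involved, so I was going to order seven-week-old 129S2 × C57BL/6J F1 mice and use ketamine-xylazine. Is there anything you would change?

Order C57BL/6J instead, aged 30–60 days, and screen their auditory brainstem responses. The hybrids fire about twice as fast without sound and hardly depress when it arrives, probably because ongoing activity has already depleted the terminal. Pairing reduces variability, but cannot restore that lost range.

Count spontaneous spikes before applying anything, and give priority to cells under 20 Hz. Expect one in two or three to qualify. Deliver 400 ms of broadband noise at 80 dB SPL every 4 s. In each condition, divide the mean maximum EPSP slope during the closing 50 ms by that condition's pre-sound value. Quiet cells should give about 0.6 before the drug.

Plot the ratios against spontaneous rate and analyze paired changes separately for slow and fast cells, with vehicle controls. Remeasure spontaneous and evoked firing during application, because a drug that merely lowers spontaneous firing could appear to deepen depression.

Support for the strain difference is limited, so confirm clear depression in a few untreated animals first.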